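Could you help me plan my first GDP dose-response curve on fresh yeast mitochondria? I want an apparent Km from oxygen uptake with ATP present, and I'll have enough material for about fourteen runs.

I would let the GDP response settle, then use seven concentrations in shuffled order, with a repeated 1 mM reference. A fresh preparation's first increment at 1 mM can be several times the later ones, which then hold for hours. Shuffling cannot cancel that one-time drop, and including it would give a false Km. It may differ with strain and concentration, so check yours.

Run 1 mM first and report it separately. Starting 15 to 30 minutes later, run it twice more. A workable order after that is 0.1, 0.5, 0.025, 2, 1, 0.25, 0, 0.05 and 1 mM, which includes a vehicle blank. That leaves two runs to repeat points near half-maximum or extend the range if there is no plateau.

- Calibrate the electrode and prepare neutralized GDP dilutions before the last spin, so you can start immediately and add equal volumes. Record each run's time since resuspension.
- Use your established buffer, or start with 0.6 M mannitol, 10 mM Tris-maleate at pH 6.8, 0.5 mM EGTA, 2 mM magnesium chloride and 0.1% fatty-acid-free BSA. Fix phosphate at 10 mM, because it supports phosphorylation and opposes the nucleotide-induced leak.
- Use about 0.2 to 0.3 mg protein/mL at 30°C. Add 2 mM ATP first to stabilize the baseline, then 5 mM succinate or 1 to 2 mM NADH, and record a steady minute before GDP.
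- Measure over the same early interval after each addition, since low doses are soon consumed, then finish with FCCP. If GDP approaches the uncoupled rate, respiratory capacity may be setting your plateau.

Subtract each trace's rate with ATP alone, correct for the blank, and fit the settled increments to a hyperbola by nonlinear regression. Use a Hill fit if the curve is clearly sigmoidal. Report the apparent Km with the ATP, magnesium and phosphate concentrations, and take its error from at least three preparations. You may need more, as the settled response can be only about a quarter above baseline.

Decide how to proceed after run three. If the second and third increments agree within about 15%, carry on, even if both are far below the first. Otherwise, use your spare runs to get two consecutive references that agree. Modest, smooth drift after that can be corrected by interpolating between references. If the response never settles or is too small to measure, use one first trace per fresh preparation at a matched age. Cumulative GDP additions in that trace, using less protein so the oxygen lasts, save preparations but give only a rough Km because GDP is consumed.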